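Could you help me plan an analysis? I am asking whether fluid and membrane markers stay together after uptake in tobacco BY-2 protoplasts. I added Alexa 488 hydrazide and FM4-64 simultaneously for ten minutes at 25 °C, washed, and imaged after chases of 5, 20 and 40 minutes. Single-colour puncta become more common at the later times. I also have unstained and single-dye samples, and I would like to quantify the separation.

Go ahead with the images you have. In cells with walls, dyes can reach the membrane at different times and mimic sorting, which calls for loading them together on ice. Your protoplasts have no wall, so that concern does not apply and the warm pulse is suitable.

Set detection thresholds and check bleed-through with your controls. For each protoplast, divide double-labelled puncta by all Alexa-positive puncta, then plot this against chase time. If both signals remain comfortably detectable, a decline supports separation of the markers after uptake.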